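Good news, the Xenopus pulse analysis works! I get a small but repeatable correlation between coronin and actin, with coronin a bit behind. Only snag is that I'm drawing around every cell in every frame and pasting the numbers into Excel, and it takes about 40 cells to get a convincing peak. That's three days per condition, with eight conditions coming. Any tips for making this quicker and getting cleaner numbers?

Automate the outlining and the export, which should cut each condition to a few hours, mostly spent checking.

1. Segment with Cellpose, using a membrane channel if you have one, or actin if it shows the borders. Link the masks in Fiji's TrackMate and discard bad tracks. If the cells barely move, drift correction and one fixed region per cell is quicker still.

2. Shrink each mask by a micron or two if the pulses are medial, because bright junctions can swamp them.

3. Try tiles a few microns across if pulses occupy only part of a cell. Averaging unsynchronized patches dilutes the signal and may explain your small peak. Coronin might also move into pulses from the surrounding cortex, so gains and losses would largely cancel even in a shrunken mask. To check, choose pulsing tiles using actin alone, keep them fixed relative to the cell unless the pulses travel, and compare with whole-cell means in a few cells.

4. Replace Excel with one Python or R script that reads the exported CSVs, subtracts background, removes a centered moving average about three pulse periods long, and calculates each trace's normalized cross-correlation.

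5. Average the curves per cell and then per embryo, treating embryos as your replicates. Pair coronin and actin from different cells for a chance baseline.

Your hand-drawn data make an ideal test, so confirm that you recover a similar lag, then freeze the settings for all eight conditions. If segmentation still struggles after a day, draw every tenth frame and let Interpolate ROIs and Multi Measure in the ROI Manager do the rest.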